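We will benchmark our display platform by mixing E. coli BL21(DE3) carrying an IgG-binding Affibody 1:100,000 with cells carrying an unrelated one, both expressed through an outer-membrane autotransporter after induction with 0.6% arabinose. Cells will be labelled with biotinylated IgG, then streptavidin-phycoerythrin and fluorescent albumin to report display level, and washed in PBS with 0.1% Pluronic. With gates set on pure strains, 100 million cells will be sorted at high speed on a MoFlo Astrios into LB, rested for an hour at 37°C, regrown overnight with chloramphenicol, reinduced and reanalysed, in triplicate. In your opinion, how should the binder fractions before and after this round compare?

Let's follow one of the roughly 1,000 binder cells in your 100 million. After induction it carries many Affibodies on its surface, picks up IgG, and is washed in buffer whose Pluronic it tolerates well. It then waits, perhaps for an hour or two during the sort. Could it lose its label? It divides very little in PBS, and IgG dissociation is slowed by cold and by streptavidin bridging neighbouring molecules. It would have to lose most of its signal to drop into the negative population, which is unlikely if you keep the sample chilled.

Next it is pressurised, accelerated through the nozzle and delivered in a droplet, with the harshest part lasting only microseconds. Shear could injure it, especially with an envelope loaded with autotransporter, but a micron-sized rod with a peptidoglycan wall is well suited to this. It lands in LB and has an hour to recover before meeting chloramphenicol. Even 10% survival would leave dozens of founders, all with the same binder, and I would expect better. Your nonbinders take the same journey, so deaths reduce yield without much changing the ratio.

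Overnight, our cell dilutes away its label and surface protein but retains its plasmid. It could be outgrown, although erasing even a thousandfold enrichment would take a disadvantage of about ten doublings. That is implausible for two similar constructs growing without inducer. Reinduction then restores the display you want to measure.

I would expect strong enrichment, from 0.001% to somewhere between a few percent and tens of percent, or roughly a thousandfold to tens of thousandfold. The exact figure will depend mainly on how many nonbinders enter the gate or share a sorted droplet. For example, one stray per 10,000 cells would put about 10,000 nonbinders alongside your 1,000 binders, giving about 9%. The plan should work as a benchmark as it stands.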